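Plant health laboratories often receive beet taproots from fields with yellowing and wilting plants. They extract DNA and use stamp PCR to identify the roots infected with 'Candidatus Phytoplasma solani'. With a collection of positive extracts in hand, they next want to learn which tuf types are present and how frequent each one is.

**1. Why is the standard nested tuf PCR insufficient?**

It can miss nearly half of infected taproots, leaving their types unknown.

**2. What should follow a weak or absent band?**

Amplify the original extract with fusAF1/tufBR1, then semi-nest with fusAF2/tufBR1. Expect to recover most failures, but count your own successes, because the supporting evidence is limited.

**3. How should the products be digested?**

Use HpaII at 37°C and TaiI at 65°C in separate tubes, alongside references amplified with matching primers. With HpaII alone, tuf-d is mistaken for tuf-b.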